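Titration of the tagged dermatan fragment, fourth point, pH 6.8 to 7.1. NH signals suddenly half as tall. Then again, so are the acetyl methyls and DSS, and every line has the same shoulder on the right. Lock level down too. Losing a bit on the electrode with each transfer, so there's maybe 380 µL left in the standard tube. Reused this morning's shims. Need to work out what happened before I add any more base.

This looks like bad shims from a short sample. DSS and the methyls dropped too, so it isn't NH exchange, and 380 µL puts the meniscus near the coil.

- I'll top up to 550 µL with matching solvent, note the dilution and recheck the pH. If I can't afford dilution, I'll use a Shigemi tube.
- Then I'll check for bubbles, reset the depth, reshim and repeat this point. If the shoulder persists, I'll reload standard shims and gradient shim again.
- Once DSS is symmetric, I'll compare NH to acetyl integral ratios with point three to see any real exchange loss.

The base can wait until then. For later points, I'll reshim each time and use a microelectrode to limit losses.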